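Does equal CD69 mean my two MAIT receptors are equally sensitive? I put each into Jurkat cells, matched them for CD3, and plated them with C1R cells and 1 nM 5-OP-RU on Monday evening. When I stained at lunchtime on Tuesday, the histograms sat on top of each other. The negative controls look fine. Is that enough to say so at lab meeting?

Monday evening to Tuesday lunchtime is long enough for a weaker receptor to catch up, because CD69 plateaus. That can mask a sensitivity difference of around tenfold. Rerun it and **stop at about 4 hours**, including anti-CD3 controls, and compare intensity as well as percentage positive. For a fold difference, titrate 0.0001–1 nM and take the ratio of doses giving equal responses. The best timing is not firmly established, so check with a short time course that your stronger line is still rising. For now, tell your lab that both receptors respond.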